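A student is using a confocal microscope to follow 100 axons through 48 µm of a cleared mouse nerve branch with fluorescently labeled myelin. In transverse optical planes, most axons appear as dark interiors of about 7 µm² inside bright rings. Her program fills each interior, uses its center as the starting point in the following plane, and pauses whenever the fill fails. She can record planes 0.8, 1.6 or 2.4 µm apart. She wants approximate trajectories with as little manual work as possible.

**Question 1. Which interval should she plan to use, and why?**

She should use 0.8 µm and trace every plane. Converting area to diameter with d = 2√(area/π) gives about 3 µm. Below roughly 4 µm, an interior covers so few pixels that slight wandering or a change of outline can leave the inherited starting point outside it. Wider intervals raise failures per plane faster than they reduce the number of planes. She should expect roughly a third more corrections at double the interval and nearly half again as many at triple.

**Question 2. A 10° tilt shifts an axon only about 0.4 µm over a 2.4 µm step, well within its 1.5 µm radius. Does this make the widest interval safe?**

It does not. The calculation describes a straight, regular tube with a perfectly centered starting point. Real axons bend, narrow and change shape, which can use up the apparent margin. Optical sectioning reduces alignment errors but leaves those irregularities in place.

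**Question 3. How should she carry out and check the work?**

She should first set the zoom to give about ten pixels across an axon and retain grayscale, because binarizing can break the rings and let fills escape.

The expected penalties rest on limited evidence from physical sections, so she should test any wider interval before adopting it. She can record a short stack at 0.8 µm and trace the same axons through all planes, alternate planes and every third plane, including the smallest axons in their true proportion. She should compare total stops over the same depth, then budget corrections as 100 × planes × stops per axon per plane at the chosen interval.

Next she traces the full stack, circling unfillable interiors by hand. Finally, she checks for path jumps, traces lying between sheaths, and abrupt area changes expressed as percentages of each axon's mean.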